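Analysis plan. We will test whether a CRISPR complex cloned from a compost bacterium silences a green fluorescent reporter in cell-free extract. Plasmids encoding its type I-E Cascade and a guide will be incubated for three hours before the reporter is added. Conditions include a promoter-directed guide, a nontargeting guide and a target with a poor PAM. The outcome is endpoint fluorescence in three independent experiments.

The schedule would need changing for a type III-A Csm complex, whose repression can disappear after pre-expression and which should first be tested with all plasmids added together. Our effector is Cascade, which blocks transcription by staying bound to DNA and represses more strongly with a head start. We will therefore keep the three-hour incubation. We will calculate (targeting − blank)/(nontargeting − blank), with mix alone as the blank, and compare conditions by Welch's t-test. The poor-PAM control will show how much repression occurs even at a weakly recognized target.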